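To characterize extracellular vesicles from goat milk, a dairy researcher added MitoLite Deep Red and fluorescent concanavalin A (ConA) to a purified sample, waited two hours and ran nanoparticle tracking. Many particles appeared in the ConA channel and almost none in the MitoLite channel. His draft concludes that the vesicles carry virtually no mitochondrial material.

That conclusion is premature, because co-incubation with ConA can hide nearly all MitoLite positives even though the dyes label different things. He should repeat with MitoLite alone for a provisional hour, in darkness at room temperature, then add ConA without washing for a second hour. For each color, he should compare fluorescent counts per scatter count against a matched single-dye tube. A shortfall beyond replicate variation calls for less ConA or a longer head start. The effect is not established for milk, so those controls must decide.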